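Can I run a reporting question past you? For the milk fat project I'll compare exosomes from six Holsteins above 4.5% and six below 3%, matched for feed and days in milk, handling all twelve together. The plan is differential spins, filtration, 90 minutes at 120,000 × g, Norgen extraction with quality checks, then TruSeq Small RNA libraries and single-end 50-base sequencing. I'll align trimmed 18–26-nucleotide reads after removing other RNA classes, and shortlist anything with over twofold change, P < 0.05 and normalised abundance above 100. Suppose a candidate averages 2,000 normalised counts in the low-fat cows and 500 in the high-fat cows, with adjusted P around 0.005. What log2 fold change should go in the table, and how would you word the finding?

Your microRNA starts out distributed among cells, fat globules, vesicles and protein complexes. The early spins discard cells and cream, filtration removes larger particles, and ultracentrifugation collects small vesicles along with some casein. High-fat milk could lose more vesicles with its cream or contribute more globule fragments. However, a general loss of vesicles normalises away. Explaining your result would require selectively losing three quarters of this candidate, or a very large change in what the pellet contains. That is unlikely with identically handled, well-skimmed milk, although the pellet is best called exosome-enriched.

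Next, extraction, adapter ligation and PCR favour some sequences over others, sometimes strongly. But you are comparing the same sequence across samples processed together, so its recovery factor largely cancels. Fifty-base reads cover the whole insert, and your length window retains ordinary mature microRNAs. Normalisation makes the result relative to the other microRNAs, but nothing here suggests a fourfold bias tied to group, and both means are well above your abundance cutoff.

Enter −2.0, from log2(500/2,000), and label the column as high-fat relative to low-fat. The candidate meets all three shortlist criteria. I would write: "The relative abundance of miR-X in exosome-enriched milk fractions was fourfold higher in low-fat than in high-fat cows (mean normalised counts 2,000 versus 500; log2 fold change, high/low, −2.0; adjusted P ≈ 0.005; six cows per group)." Present it as associated with milk fat percentage, leaving any regulatory role for functional testing.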